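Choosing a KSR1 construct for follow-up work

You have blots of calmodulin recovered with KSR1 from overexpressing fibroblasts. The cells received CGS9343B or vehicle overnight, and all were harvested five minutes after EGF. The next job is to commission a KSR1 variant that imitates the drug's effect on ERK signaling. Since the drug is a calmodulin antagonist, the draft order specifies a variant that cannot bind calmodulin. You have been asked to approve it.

Hold the order, because that variant may model the opposite of what the drug does. EGF releases calmodulin from KSR1 within about a minute. CGS9343B prevents this release without altering resting binding, so treated cells hold more complex after EGF than controls do. Your blots lack the resting samples needed to recognize this.

1. Lyse and wash in 1 mM calcium, with a parallel sample in 1 mM EGTA. Chelation abolishes binding, so it provides a negative control but would conceal any drug effect.
2. Harvest drug-free cells at 0, 1, 5 and 10 minutes of EGF. You need to know what the stimulus does, and when it has finished, before interpreting the drug.
3. Run vehicle and drug, each with and without EGF, in at least three independent experiments. This is the deciding step, because it separates blocked release from increased resting binding.
4. Divide calmodulin by precipitated KSR1, set resting vehicle to 1, and subtract resting from stimulated for each treatment. About −1 means complete release, and about 0 means none. The difference can survive hours on the beads.
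5. Check viability, protein abundance, resting MEK and ERK binding, and EGF receptor activation. Cells that never receive the signal would also keep their complex.
6. Measure KSR1 recruitment and ERK activation by compartment. The drug can suppress membrane signaling while largely sparing cytoplasmic ERK activation, and a faithful mimic should do likewise.

If release is blocked, look for a variant that stays bound after EGF. Treat it as a test of a hypothesis, since it is unproven that calmodulin holds KSR1 in the cytosol. The evidence is limited to one antagonist in overexpressing cells, and ERK inhibition is not established at normal KSR1 levels. Try an unrelated antagonist and endogenous KSR1 before spending heavily.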